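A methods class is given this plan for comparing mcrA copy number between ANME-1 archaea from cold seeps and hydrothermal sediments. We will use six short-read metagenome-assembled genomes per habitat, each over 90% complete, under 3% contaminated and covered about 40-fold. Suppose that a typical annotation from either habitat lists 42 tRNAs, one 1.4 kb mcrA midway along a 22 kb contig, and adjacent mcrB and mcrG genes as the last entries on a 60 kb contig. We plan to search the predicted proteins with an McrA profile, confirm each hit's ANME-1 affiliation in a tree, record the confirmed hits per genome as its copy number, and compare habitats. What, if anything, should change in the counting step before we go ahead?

Would a confirmed hit equal one gene copy? Only if every copy was assembled, binned and annotated. The tree establishes ancestry, but it cannot reveal a missing gene.

Do the quality figures reassure me? Fortyfold coverage makes a random gap unlikely, and low contamination argues against foreign copies. But neither 90% completeness nor 42 tRNAs tells me whether repeats survived assembly. Short reads can collapse similar copies or break contigs beside them, even in excellent bins.

Is there any sign of trouble at this locus? I would ordinarily expect mcrA downstream of mcrB and mcrG. Here those two are the last entries on their contig, so the assembly may stop just where mcrA should begin. The annotated mcrA has kilobases of flanking sequence on both sides and cannot be their immediate continuation. It could be a separate copy, with the operon copy missing from the predicted proteins.

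Could it instead be the only copy, in a split operon? Yes, although that would not explain why the other contig typically ends after mcrG. Its length also gives me pause, since 1.4 kb falls short of the usual 1.7 kb or so, suggesting a truncated gene, divergent paralogue or faulty gene call.

Wouldn't any undercount cancel between habitats? Not necessarily, because genomes with one, two or three copies could all return one hit, erasing a real difference.

I would therefore replace the hit tally with a read-based estimate, dividing ANME-1 mcrA depth by the median depth of that genome's single-copy genes and keeping the tree for identification. I would recruit from all reads competitively, so that relatives do not inflate the estimate, and inspect the assembly graph and read pairs beyond mcrG. I am confident that the tally alone is unsafe, and moderately confident that the reads will reveal an additional copy.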